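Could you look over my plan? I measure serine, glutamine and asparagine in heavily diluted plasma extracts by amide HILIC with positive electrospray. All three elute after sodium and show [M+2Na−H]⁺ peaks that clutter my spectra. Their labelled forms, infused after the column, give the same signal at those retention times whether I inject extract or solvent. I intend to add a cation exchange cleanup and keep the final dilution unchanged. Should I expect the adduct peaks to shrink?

The usual approach is to remove sodium and expect smaller adduct peaks, and its flaw is that it ignores ionization efficiency. Adduct area is roughly proportional to recovery × ionization efficiency × adduct fraction. In concentrated plasma extracts, the sodium band can suppress later polar amino acids so strongly that removing most of it enlarges their adduct peaks, probably because efficiency recovers while enough sodium remains to form adducts.

Your infusion result rules that out. The extract gives the same signal as solvent where your analytes elute, so there is no lost efficiency to regain. Go ahead as planned and expect smaller adduct peaks, although background sodium from solvents and glassware may set a floor.

1. Precipitate 100 µL of plasma with 300 µL of cold acetonitrile, preparing matched aliquots with and without cleanup.
2. Pass the cleanup supernatant through a conditioned 30 mg mixed-mode strong cation exchanger and keep the flow-through.
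3. Elute with 500 µL of methanol, then 500 µL of 1:1 methanol and water, both containing 0.0125% ammonium hydroxide. Avoid concentrated ammonium buffer, which would release the sodium.
4. Combine the three fractions, dry them and reconstitute in 100 µL of 90% acetonitrile. Dry and reconstitute the controls likewise, then apply your usual dilution to both.
5. Confirm sodium removal with the formate cluster at m/z 226.95.
6. Compare absolute adduct and protonated areas separately. Smaller adducts with steady or higher protonated signals mean that the cleanup has done its job. If both fall together, check recovery.
7. Run an extraction blank to look for cartridge contaminants.
8. Check linearity with eight spiked levels, requiring at least five within ±15% of nominal.

At this dilution, you can read the adduct changes in the ordinary way.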